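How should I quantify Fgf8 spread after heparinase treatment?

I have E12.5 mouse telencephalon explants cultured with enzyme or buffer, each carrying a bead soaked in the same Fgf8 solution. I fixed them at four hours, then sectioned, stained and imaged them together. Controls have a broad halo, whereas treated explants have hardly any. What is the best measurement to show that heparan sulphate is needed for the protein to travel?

Most people would mask the bead and compare intensity against distance. That assumes equally soaked beads are still equal sources at fixation. In tissue stripped of heparan sulphate, a bead can lose about half its signal within a few hours, and a gradient that starts above control can end up barely visible. Your protein may have travelled perfectly well.

Measure a thin band just inside each bead's outer edge. If it saturates, reimage all groups at one shorter exposure. Add parallel cultures fixed at one and two hours, subtract blank-bead background, and compare bead readings by two-way ANOVA on treatment and time, with confidence intervals.

At times when the beads match, measure tissue in 10 µm rings out to about 200 µm and compare profile areas and decay slopes. Report any later depletion separately. Don't just divide by final bead intensity, because the halo also reflects earlier release. If the beads differ and you cannot collect earlier samples, say that source and tissue effects are inseparable.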